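Things that we call inactive are often only less active, and a delicate experiment can be ruled by what is left. I'm writing with two examples before we discuss your project.

Geneticists often disable a mouse gene by inserting a trap that interrupts its message. The defects can be striking, yet a whole cell type may escape that a true deletion would affect. Some function probably survives, so only a verified deletion can show which cells need the gene.

Electrophysiologists try to silence an anion current in neutrophils by preventing swelling and replacing chloride. But the recording itself activates the current, and the replacement ions still carry it, inflating their measurements. They need a blocker or a gentler recording method. In both fields, the customary way of turning something off falls short of removing it.

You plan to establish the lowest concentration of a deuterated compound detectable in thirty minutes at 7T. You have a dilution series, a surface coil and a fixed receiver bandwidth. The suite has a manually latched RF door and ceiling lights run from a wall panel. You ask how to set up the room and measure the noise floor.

A floor is meant to be what remains with avoidable sources gone, so any that are merely subdued will raise it. The tempting choice is to press off on the panel, your equivalent of the trap or the chloride substitute. Yet unlit fittings may still produce noise at the deuterium frequency, probably from energised drivers. Your detection limit would come out too high, and toggling the lights wouldn't reveal noise present either way.

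Follow the geneticists, since complete removal is open to you too. Ask facilities to label the lighting breaker, which may be in the technical room, and to confirm that you can use it with safety systems unaffected. Load the coil, latch the door and record noise without transmitting, cycling several times through lights on, panel off and breaker off. Take breaker off as your reference, and unless the panel matches it, run the entire dilution series that way.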